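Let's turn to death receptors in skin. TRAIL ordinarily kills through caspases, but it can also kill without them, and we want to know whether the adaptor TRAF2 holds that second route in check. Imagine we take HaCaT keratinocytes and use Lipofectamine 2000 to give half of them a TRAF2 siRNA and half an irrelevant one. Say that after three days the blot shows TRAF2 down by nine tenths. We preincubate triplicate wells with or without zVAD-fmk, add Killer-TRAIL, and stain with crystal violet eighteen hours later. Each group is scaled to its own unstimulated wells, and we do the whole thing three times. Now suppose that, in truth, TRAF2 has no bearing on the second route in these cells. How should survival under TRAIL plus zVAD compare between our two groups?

With caspases blocked, I expect any remaining killing by TRAIL to come mainly from necroptosis, through RIPK1, RIPK3 and MLKL. If TRAF2 has no bearing on that route, removing nine tenths of it should leave that killing unchanged. Knockdown or transfection might alter growth or attachment, but scaling each group to its own unstimulated wells takes out most of that difference.

I do wonder whether the siRNA could silence something else through a partial sequence match. The irrelevant siRNA wouldn't share those targets, and repeating the experiment would repeat the error. To separate the groups, though, it would have to hit a gene that limits this particular response, and suppress it enough to shift survival visibly. Most such effects are modest, and those on general fitness largely disappear in the scaling. I would want a second sequence or a rescue before believing a difference, but I have no reason to predict one.

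I also have to consider leftover apoptosis. Losing TRAF2 can strengthen caspase-8 activation, so a leaky block could make the depleted cells die more without involving the second route. That would require enough caspase activity to complete apoptosis despite the inhibitor. At the usual tens of micromolar, added beforehand and left in, zVAD-fmk blocks TRAIL-induced apoptosis well, so I expect little contribution over eighteen hours.

So I expect survival under TRAIL plus zVAD to be about the same in the two groups, within experimental scatter. Both will probably be high, though they needn't reach 100%, since any necroptosis would lower them equally. The TRAF2-depleted cells may well fare worse under TRAIL alone, but zVAD should close that gap.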